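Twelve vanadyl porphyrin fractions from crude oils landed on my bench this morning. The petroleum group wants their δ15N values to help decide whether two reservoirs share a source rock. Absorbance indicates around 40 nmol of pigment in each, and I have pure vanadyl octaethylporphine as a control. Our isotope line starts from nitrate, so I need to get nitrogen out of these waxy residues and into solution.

My instinct is to worry about solubility, but the control is insoluble too, and persulfate converts it almost fully without UV when the reagent is strongly basic. Borrowing a milder recipe is probably the bigger risk. I'll autoclave dried 5 nmol portions in 1 mL of 0.05 M K2S2O8 made up in 0.5 M NaOH, looking for 20 nmol of nitrate above the blank. Any shortfall sends me to the hydroxide concentration first. Oil fractions aren't proven to behave like pure standards, so mine still get six hours of UV in dichloromethane beforehand, until untreated splits match in recovery and δ15N.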